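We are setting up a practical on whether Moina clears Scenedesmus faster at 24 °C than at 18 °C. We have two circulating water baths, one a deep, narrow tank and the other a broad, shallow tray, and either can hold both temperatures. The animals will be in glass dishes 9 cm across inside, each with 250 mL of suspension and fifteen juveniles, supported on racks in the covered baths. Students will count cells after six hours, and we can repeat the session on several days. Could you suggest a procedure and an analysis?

Most people would calculate clearance against grazer-free controls at each temperature and compare the means, and that is the right approach here.

A deep container and a shallow one would be a concern if the animals were swimming loose in them. When water is deeper relative to its width, cladocerans rest more, move more slowly and clear less, even though oxygen and control counts may look identical. Your baths only surround the dishes, however. Every animal occupies water 9 cm wide and about 3.9 cm deep, a depth-to-diameter ratio of 0.44, so the treatments already share one geometry.

1. Draw similarly sized juveniles from one culture, assign them randomly to the temperatures, and acclimate both groups for the same period.
2. Make a single algal suspension and fill twelve dishes per temperature with 250 mL each. Let them equilibrate, and check the temperature inside the dishes.
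3. Put fifteen animals into each of six dishes per bath. Keep the remaining six free of grazers, since algal density may change differently at the two temperatures.
4. Cover the baths and incubate for six hours, stirring all dishes gently on the same schedule.
5. Check survival and oxygen, take out the animals, mix each dish and count its algae.
6. For each grazed dish, calculate 250 × ln(Cc/Cg)/(15 × 6). Here Cg is its final cell density and Cc is the mean final control density at the same temperature. The answer is in millilitres per animal per hour.
7. Repeat on several days, alternating which bath is warmer, as you would in any temperature experiment.
8. Take the difference between the warm and cool means for each day, and report the average difference with its confidence interval.

The students can interpret that difference as the effect of temperature under these assay conditions. There is no need for matching baths or extra vessel treatments.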